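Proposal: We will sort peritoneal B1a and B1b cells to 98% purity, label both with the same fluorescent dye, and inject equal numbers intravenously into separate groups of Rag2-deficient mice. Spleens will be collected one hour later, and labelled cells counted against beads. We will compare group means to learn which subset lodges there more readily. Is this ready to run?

Review: Unequal dye toxicity between labels is the obvious objection, but both preparations receive the same dye.

The design also treats the sorted identity as true at harvest, which can fail when a population has time to reshape itself. In antibody experiments lasting weeks, B1a recipients can come to hold both subsets, perhaps through CD5 loss or expansion of stray B1b cells, and so respond like B1b recipients. Findings vary between laboratories, and anyone running those experiments should check by counting both subsets in each mouse and relating specific IgM to each count.

Here, however, the harvest comes at one hour. That is too short for even one cell cycle, so contaminants cannot outgrow anything, and a labelled cell is counted whatever its CD5 level. Proceed as written: express labelled splenic cells as a fraction of those injected, and compare the two groups.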